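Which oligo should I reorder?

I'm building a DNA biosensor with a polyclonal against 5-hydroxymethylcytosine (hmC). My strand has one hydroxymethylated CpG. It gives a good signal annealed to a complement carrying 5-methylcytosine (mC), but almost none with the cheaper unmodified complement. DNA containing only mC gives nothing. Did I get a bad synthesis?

Your oligos may be fine. An antibody can bind hmC/mC and hmC/hmC but scarcely bind hmC/C, even when concentrated. The opposite mC can help without being bound alone, so your negative control misses this.

That is documented for only one polyclonal, so check yours. Make matched hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes with excess unlabelled strand, and confirm annealing on a cold native gel. Titrate antibody and calculate shifted/(shifted + free). If hmC/mC clearly beats hmC/C while mC/mC stays unbound, the partner cytosine is responsible. To detect hmC regardless of partner, use single strands.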